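What can an endpoint hide?

When an oily drug formulation is digested in a test vessel, drug in the watery phase can plunge within minutes and then partly recover. Digestion products possibly overwhelm the medium temporarily. A final sample understates the drop.

In pooled screens, factors that strongly drive stem cells to differentiate act within a day. Those cells are then outgrown by undifferentiated neighbours, so late sampling loses good candidates. In both cases, the evidence fades while the experiment continues.

**Exercise**

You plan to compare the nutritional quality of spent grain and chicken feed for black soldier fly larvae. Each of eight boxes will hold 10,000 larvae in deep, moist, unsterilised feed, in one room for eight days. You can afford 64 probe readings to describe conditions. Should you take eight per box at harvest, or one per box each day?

**Solution**

Harvest readings correspond to the final digest and the late screen. What fades here is heat. Spent grain can warm early and then cool, while chicken feed warms later. Missing this could make heat stress look like poor nutrition.

Spread the readings out, since diets can differ by over 20 °C midway and nearly agree at harvest. Unlike the parallels, this needs a whole history, because each feed peaks at its own time. Measure every core daily from setup, and compare peaks and time spent hot. If the curves differ, report that both heat and nutrition could explain any growth gap.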